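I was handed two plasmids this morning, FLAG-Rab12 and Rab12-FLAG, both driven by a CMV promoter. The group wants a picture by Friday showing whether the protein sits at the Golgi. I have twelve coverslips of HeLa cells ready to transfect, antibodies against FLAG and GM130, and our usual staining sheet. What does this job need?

CMV will give me plenty of soluble Rab12. If I fix first, I lock that haze over any Golgi signal with both constructs, and Triton won't shift it. So I must drain the cytosol before fixing.

I'll chill 1× buffer (110 mM potassium acetate, 20 mM HEPES pH 7.2, 2 mM magnesium acetate) and some 5×. The day after transfection, I'll gently rinse live cells twice in 1×, then give them 40 µg/mL digitonin in 1× for 5 minutes on ice. I'll rinse in 1×, soak for 5 minutes in 5×, and rinse in 1× again. Then I can fix in 4% paraformaldehyde for 15 minutes and stain normally.

Labs have had uneven luck with this, so I need unextracted and untransfected controls, plus soluble GFP to check washout. If GFP stays, I'll raise the digitonin. If GM130 looks deformed, I'll lower it. If FLAG disappears, I'll swap the 5× for 1×. My legend must say that the picture shows only the protein that resists extraction.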